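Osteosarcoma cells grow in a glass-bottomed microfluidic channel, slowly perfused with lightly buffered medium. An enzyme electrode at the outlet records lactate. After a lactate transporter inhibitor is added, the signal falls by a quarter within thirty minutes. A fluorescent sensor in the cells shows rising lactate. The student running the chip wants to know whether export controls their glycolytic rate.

**1. Why should the recording continue?**

Accumulating lactate can drive efflux back up through the remaining transporters. Record for about 16 hours, calculating output as flow × (outlet − inlet lactate). Recovery is uncertain, since labs disagree and osteosarcoma output can stay low, so check it on this chip.

**2. What else could cause a lasting fall?**

The drug or acidic channel fluid could lower intracellular pH (pHi), and a tenth of a unit can remove roughly a fifth of glycolytic flux. Strengthen the buffer and image pHi at every dose. If it drops, vary perfusate pH without drug and compare output at matching pHi.

**3. What would support control by export?**

Sustained output should fall in proportion to measured permeability at constant pHi. Neither dose nor the lactate sensor gives permeability. Perfuse 30 mM lactate for five minutes, then switch rapidly to lactate-free solution, with inhibitor in both. Multiply the initial pHi slope by separately measured intrinsic buffering capacity, and divide by [H⁺]in[lactate]in, taking internal lactate as 30 mM × 10^(pHi − loading pH).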